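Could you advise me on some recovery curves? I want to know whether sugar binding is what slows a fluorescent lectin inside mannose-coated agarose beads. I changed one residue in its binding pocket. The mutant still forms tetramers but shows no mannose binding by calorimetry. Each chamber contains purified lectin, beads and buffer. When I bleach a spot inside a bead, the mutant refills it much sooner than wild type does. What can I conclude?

Conclude that mannose binding slows the lectin, and report half-recovery times from equally sized spots. A fast mutant can mislead in cells, where one substitution may also weaken contact with a slow partner. The influenza cap-binding mutant PB2 F363A, for example, assembles normally but loses most of its RNA polymerase II association. Your chambers hold only lectin, beads and buffer, so there is no cellular partner to lose. You have also measured the loss of sugar binding directly and confirmed assembly. The ordinary comparison answers your question.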